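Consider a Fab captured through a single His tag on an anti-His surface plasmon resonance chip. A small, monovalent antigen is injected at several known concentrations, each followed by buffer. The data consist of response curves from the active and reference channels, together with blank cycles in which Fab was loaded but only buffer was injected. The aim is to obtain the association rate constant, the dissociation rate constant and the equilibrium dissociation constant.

For a fixed amount of Fab, dR/dt = ka × C × (Rmax − R) − kd × R. Association is therefore exponential with rate kobs = ka × C + kd, and dissociation decays to zero. Global 1:1 fitting relies on this, trusting blanks to remove any Fab loss.

However, antigen binding can apparently cause additional release, which antigen-free blanks cannot contain. The corrected response is then bound antigen minus extra Fab lost. Relative to Rmax, the deficit is the fraction lost multiplied by the Fab-to-antigen mass ratio. At a ratio of 25, a 1% loss costs about 25%. Association sags, distorting ka, and tails turn negative, so forcing them to zero should overestimate kd. The procedure follows from this.

1. Subtract the reference and Fab-loaded blanks, and exclude binding to the reference. Look for downturns or negative tails that grow with concentration. If both are absent, fit globally.
2. Otherwise, separate the phases. Since loss dominates the downturn, retain association only up to its plateau.
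3. Fit each retained segment to R = Req × (1 − exp(−kobs × t)).
4. Fit kobs = ka × C + intercept, with C in molar units, to obtain ka.
5. Since missing Fab lowers the endpoint, fit dissociation to R = A × exp(−kd × t) + offset. Measure time from the end of injection, and leave the offset free to be negative.
6. Compute KD = kd/ka. If the rates are too fast to resolve, fit the plateaus preceding any downturn to Req = Rmax × C/(KD + C) and report KD alone.

The release mechanism is unproven, and a constant offset only approximates ongoing loss. Confirm that kobs is linear in C, that its intercept is compatible with kd, and that kd does not climb with C. Vary the windows and omit the top concentration. Unstable estimates or curved residuals call for a firmer attachment, such as biotin capture.

Report all exclusions, the antibody format and the capture method. Format and capture can each change affinity severalfold, so measure the format the final assay will use.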